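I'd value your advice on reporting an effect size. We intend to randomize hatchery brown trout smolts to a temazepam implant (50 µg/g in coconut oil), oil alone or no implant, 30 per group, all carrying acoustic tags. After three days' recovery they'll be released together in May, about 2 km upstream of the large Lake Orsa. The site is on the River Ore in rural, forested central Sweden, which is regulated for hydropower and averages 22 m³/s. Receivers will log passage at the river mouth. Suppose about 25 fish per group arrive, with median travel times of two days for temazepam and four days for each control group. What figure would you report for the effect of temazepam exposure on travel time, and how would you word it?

Let's start with what each fish receives besides temazepam. All carry a tag and go through handling, and two groups also carry coconut oil, which firms up at river temperatures and could add bulk or irritate the body cavity. If that altered swimming enough to matter, we would see the oil group separate from the no-implant group. Both take four days, so we have no sign of it, and oil alone is our matched comparator.

Next we ask whether we really have exposed and unexposed fish. Drug leaking from thirty small implants vanishes into 22 m³/s, and a rural, forested river is unlikely to carry pharmacologically active benzodiazepine levels from wastewater. With separate or well-flushed recovery tanks, our controls should be effectively unexposed. The oil does govern release, and fish can convert some temazepam to active oxazepam, but both are part of this treatment. We just need to describe 50 µg/g as the implant concentration, since we haven't measured tissue levels.

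Then we look at the missing fish. We only time arrivals, so a drug that removed slow fish could appear to speed migration. With about five missing from every group, selective loss would shift each median by only two or three ranks, which is unlikely to create a twofold difference. Releasing everyone together also gives the groups the same hydropower flow schedule.

So we report a two-day reduction in median travel time, or a ratio of 0.5, against oil alone. We could write: "Among hatchery smolts detected at the river mouth (about 25 of 30 per group), temazepam implants (50 µg/g of coconut oil) reduced median travel time over about 2 km from four days to two, a 50% reduction relative to oil-only controls. Fish without implants also took four days." We would add a bootstrap confidence interval from the individual times.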